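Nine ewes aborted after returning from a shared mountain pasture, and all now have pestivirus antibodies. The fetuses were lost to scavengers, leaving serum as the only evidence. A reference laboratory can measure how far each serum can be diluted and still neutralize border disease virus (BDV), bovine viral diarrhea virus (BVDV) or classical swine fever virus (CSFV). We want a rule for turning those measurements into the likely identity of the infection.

A titer measures how well antibodies recognize one particular strain, and strains within a species can be recognized very unequally. Any single strain therefore gives only a lower bound on the best reaction to its species.

Let G1 and G2 be the titers against CSFV genotypes 1 and 2, and B the best BDV titer. A CSFV-related ovine pestivirus can produce G2 > B > G1. Omit G2, and BDV appears to win, with nothing to signal the omission. Hence G2 must be measured from the beginning.

Averaging would dilute the strongest reaction, so define each species' score as S = max(titers against its strains). Obtain parallel endpoints for Alfort/187 (genotype 1), Diepholz and Catalonia01 (genotype 2), BVDV-1, BVDV-2, a local and a second BDV, and ideally the ovine virus.

Then calculate R = highest S / second-highest S. By convention, R ≥ 4 across the ewes identifies the closest panel member.

Closeness does not establish identity, so G2 at least fourfold above BDV and BVDV means a suspected CSFV relative, requiring referral to the veterinary authority. The pattern is only thinly validated, so check it by sequencing later abortion material.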